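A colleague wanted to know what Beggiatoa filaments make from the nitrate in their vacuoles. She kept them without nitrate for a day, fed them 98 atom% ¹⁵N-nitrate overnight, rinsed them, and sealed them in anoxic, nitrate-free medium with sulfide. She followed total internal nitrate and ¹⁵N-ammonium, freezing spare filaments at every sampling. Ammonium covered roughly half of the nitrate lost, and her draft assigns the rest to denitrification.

Data like these arise when tracer mixes with old nitrate that survived starvation inside the vacuoles. The filaments consume both, but only the labeled share appears as ¹⁵N-ammonium. Before claiming denitrification, she should extract the frozen time-zero filaments and measure f, the ratio of ¹⁵N-nitrate to total nitrate. The ammonium yield is then the gain in excess ¹⁵N-ammonium divided by (f × total nitrate lost). If f proves to be near one half, ammonium explains almost everything. Only a shortfall that survives this correction calls for another sink.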